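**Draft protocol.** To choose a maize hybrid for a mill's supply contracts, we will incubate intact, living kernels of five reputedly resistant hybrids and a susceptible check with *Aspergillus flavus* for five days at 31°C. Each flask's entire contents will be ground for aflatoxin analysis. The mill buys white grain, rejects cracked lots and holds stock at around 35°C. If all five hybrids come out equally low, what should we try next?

**Comments.** Patchy contamination usually raises fears of missing the bad kernels, but grinding the whole sample answers that.

Notice instead that every comparison is made at one point on a scale. Candidates with different tolerances can look quite different a short way along it. Caspase-8 cuts the protein gasdermin E feebly in neutral buffer, for instance, yet much better in slightly acidic buffer.

Your scale is temperature, and the mill sits above the point tested. Reading a tie as equivalence could put a heat-sensitive hybrid under contract. Resistance at 31°C can be gone at 35°C, probably because heat impairs the kernel while scarcely restraining the fungus. Evidence is too sparse to say which hybrids will fail, so screen them hot, tie or no tie:

1. Run all entries concurrently at 31°C and 35°C, at 25% moisture.
2. Use three flasks each, in two runs.
3. Accept the hot results even if hybrids match the susceptible check.
4. Choose the lowest worst-case mean, or seek other hybrids if all fail.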